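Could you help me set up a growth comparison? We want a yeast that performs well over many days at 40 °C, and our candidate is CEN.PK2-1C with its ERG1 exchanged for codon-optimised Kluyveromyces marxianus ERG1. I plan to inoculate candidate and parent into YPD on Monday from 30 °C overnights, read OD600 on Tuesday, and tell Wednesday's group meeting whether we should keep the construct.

Your Tuesday reading will come from cells only one passage out of 30 °C, and that is too soon for this construct. In CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, its 24-hour density is indistinguishable from the parent's for two daily passages. The advantage appears in the third and continues through the seventh. On Wednesday you could be recommending that the group discard a better strain.

Prepare the overnights from five separate colonies per strain. On Monday, start each in 20 mL of YPD at OD600 0.1, at 200 rpm and 40 ± 0.5 °C. Follow OD600 every 2 to 3 hours that day, since a tie on Tuesday won't tell you whether the rates were alike.

The essential change is to keep going. At the same hour every day, read all ten flasks and reseed each into fresh YPD at 0.1. Use a two-sided Welch's t-test for each day's comparison.

Expect the gap on Thursday. Take the seventh reading the following Monday, and move the decision to that week's meeting, when you will have stable growth to judge.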